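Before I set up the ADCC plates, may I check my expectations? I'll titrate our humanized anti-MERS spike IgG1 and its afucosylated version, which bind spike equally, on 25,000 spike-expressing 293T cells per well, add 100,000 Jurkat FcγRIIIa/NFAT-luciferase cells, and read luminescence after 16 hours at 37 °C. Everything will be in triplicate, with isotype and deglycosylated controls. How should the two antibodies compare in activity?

Since your antibodies bind spike equally, the comparison comes down to their Fc regions. Removing core fucose from the Asn297 glycan strengthens binding to FcγRIIIa, typically by roughly tenfold or more. Fewer antibodies are then needed on each target to cluster the receptor and activate NFAT, which is exactly what your reporter detects.

One consideration is that Jurkat luciferase measures signalling rather than killing. Natural killer cell lysis also depends on adhesion, inhibitory receptors, granule release and the donor's receptor genotype. Those can change the size of the advantage, but to reverse the ranking they would have to outweigh a large affinity gain at the very receptor that triggers NK-mediated ADCC. That is unlikely with identical antigen binding and the same targets. You would need an NK assay to quote a fold improvement in lysis, but the reporter is well suited to this comparison.

The other consideration is saturation. Abundant spike and a 16-hour incubation could bring both antibodies to a similar maximum. That would hide the difference only if you compared high concentrations alone, and a full titration will still reveal the shift. Make sure the series goes low enough to capture the afucosylated antibody's baseline, probably below 1 ng/mL.

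You should expect the afucosylated antibody to be clearly more potent, with its curve shifted to the left. As a rough estimate, its EC50 should be severalfold to a few tens of times lower, with an equal or higher plateau. The exact gap will depend on spike density, how fucosylated the parent is and whether the reporter carries the V158 or F158 receptor. The isotype and deglycosylated controls should stay near background. Your plan is sound, and I would go ahead and report the result as ADCC reporter activity.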